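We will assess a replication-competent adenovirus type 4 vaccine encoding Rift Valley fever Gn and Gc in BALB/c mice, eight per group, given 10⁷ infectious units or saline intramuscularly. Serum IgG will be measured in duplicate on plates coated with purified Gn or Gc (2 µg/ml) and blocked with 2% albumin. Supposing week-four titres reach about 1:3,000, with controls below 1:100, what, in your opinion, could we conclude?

You could conclude that the vaccine is immunogenic in BALB/c mice, inducing serum IgG that binds Gn and Gc by week four, provided each antigen gives that titre. A titre of about 1:3,000 against less than 1:100 is at least a thirtyfold difference. That is far beyond the roughly twofold variation expected of an ELISA titration, and eight mice per group is ample if the response is reasonably consistent.

Since the comparator is saline, I considered whether the adenovirus itself could account for the signal. It will certainly provoke inflammation and antibodies against its own capsid. To register here, however, those antibodies would have to bind purified Gn or Gc, which are unrelated to adenoviral proteins. The concern would be real if the plates were coated with vector particles or lysate from vector-infected cells, but they are not. Nonspecific B-cell activation might lift background slightly, mainly in the first week or two, but it is not a credible source of a thirtyfold rise on blocked plates at four weeks. An empty-vector group would be expected to sit close to the saline group, and its absence does not alter this conclusion.

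The result also implies that the vector expressed its inserts in the animals well enough to prime a class-switched response. Report Gn and Gc separately, average the duplicate wells so that each mouse contributes one value, and show individual titres with the geometric mean and its confidence interval. State the endpoint cutoff, and record the controls as below 1:100.

The assay measures binding, so neutralisation and protection would each need their own experiment. A suitable statement would be: "Intramuscular vaccination with 10⁷ infectious units induced Gn- and Gc-specific serum IgG, with titres of approximately 1:3,000 at four weeks, compared with less than 1:100 in saline controls."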